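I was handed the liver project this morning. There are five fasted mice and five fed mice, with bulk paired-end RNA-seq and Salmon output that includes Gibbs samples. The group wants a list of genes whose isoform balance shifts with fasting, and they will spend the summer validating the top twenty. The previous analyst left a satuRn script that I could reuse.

Reusing it would probably give me a nearly empty list, because satuRn's empirical P-values have little power at five per group. The rewritten diffSplice should find much more while keeping false discoveries controlled, provided I first remove the variance caused by reads that match multiple isoforms.

In edgeR 4.6 or newer, I will call catchSalmon and take `catch$counts / catch$annotation$Overdispersion`. That goes into a DGEList with gene identifiers, followed by filterByExpr, normLibSizes and glmQLFit. Then I run diffSplice on the fasting coefficient and rank with topSplice, using Simes P-values to catch genes with one standout isoform.

I must not paste that matrix into the old script. Although limma and DEXSeq also gain from division, satuRn ends up with more false positives near the top, exactly where we pick validation targets. It gets raw estimates. DRIMSeq stays too liberal regardless.

This advice rests largely on the developers' simulations, and other groups' findings vary. I will plot biological coefficient of variation against abundance before and after dividing, looking for ambiguous transcripts to settle onto the trend.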